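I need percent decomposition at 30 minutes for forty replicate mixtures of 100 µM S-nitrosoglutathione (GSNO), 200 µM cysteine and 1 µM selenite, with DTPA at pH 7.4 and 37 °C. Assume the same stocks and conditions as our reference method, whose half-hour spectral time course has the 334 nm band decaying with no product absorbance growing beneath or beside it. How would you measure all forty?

Before following one component of a mixture optically, I ask whether the treatment contributes signal of its own, since that would be attributed to the component. The inhibitor trans-Ned 19, for instance, fluoresces enough to make reporter-negative cells pass as positive in a cytometer.

Here the danger would require absorbing products to accumulate by the time you read. With thiol and about 10 µM selenite or more they can, raising A334 after GSNO has gone, despite A500 correction. Only the minimum and spectra then reveal the extent. Your reference time course, however, covers your exact mixture and reading time, and excludes such products.

A simple endpoint will do. Stagger the starts, measure A334 − A500 initially and at 30 minutes, and calculate 100 × (A_start − A_end)/A_start for each tube.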